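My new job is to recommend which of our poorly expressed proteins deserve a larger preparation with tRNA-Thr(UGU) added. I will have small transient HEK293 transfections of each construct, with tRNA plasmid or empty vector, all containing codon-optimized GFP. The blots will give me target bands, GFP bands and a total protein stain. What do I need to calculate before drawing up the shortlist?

A quick target-to-GFP ranking could make me discard proteins that really benefit. This tRNA raises codon-optimized GFP in transient HEK293 transfections, despite its near absence of matching ACA codons, so dividing would shrink every gain.

I should express each band per total protein, then compare it with its own empty-vector level. That leaves delivery differences uncorrected, so I need to average independent transfections. GFP gets its own column as another response. I will choose the candidates by their gains per total protein.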